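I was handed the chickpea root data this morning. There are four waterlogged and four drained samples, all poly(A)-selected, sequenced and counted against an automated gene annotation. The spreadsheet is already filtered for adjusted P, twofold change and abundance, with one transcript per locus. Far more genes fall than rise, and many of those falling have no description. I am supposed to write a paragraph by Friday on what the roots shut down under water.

Before I explain that imbalance, I need to know that these rows are mRNAs. Soybean's Wm82.a2 annotation lists dozens of ribosomal DNA segments as genes, and ours might too. Poly(A) selection leaves some rRNA behind. If the waterlogged samples kept less, all such models would drop together and pass the filters, because the difference in reads is real. That could be a quarter to a third of my falling genes, though the evidence is thin and may not transfer to chickpea.

So the main job is a sequence search, since descriptions won't tell me. I'll compare the transcripts with nuclear and organellar rRNAs, flag matches of about 90% identity over 100 bases, and inspect borderline ones.

Then I'll calculate f, rRNA reads over total reads, for each library, counting each read once. After normalization to mRNA, flagged models should shift by roughly the between-group ratio of f/(1−f).

I'll drop them, renormalize, retest and give both directions' totals with and without them. If nothing gets flagged, I can write from the existing list.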